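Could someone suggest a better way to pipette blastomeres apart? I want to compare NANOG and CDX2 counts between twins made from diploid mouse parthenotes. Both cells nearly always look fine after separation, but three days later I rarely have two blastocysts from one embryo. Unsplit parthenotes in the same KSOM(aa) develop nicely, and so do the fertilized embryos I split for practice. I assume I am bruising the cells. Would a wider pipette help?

Change the medium before changing the pipette. Your practice embryos suggest that your handling is sound. Parthenogenesis and splitting together can cause failure in KSOM(aa) that tolerates either alone, so those healthy controls don't clear it. Looking fine after separation gives no assurance either.

On your next activation days, distribute split parthenotes between SAGE 1-Step, another single-step clinical IVF medium such as GM501, and your present medium, aiming for about 25 pairs apiece. Keep both controls. Separate within five hours of cleavage, then leave each cell for 72 hours in a round-bottomed 96-well plate with 75 µL per well, no oil, at 37°C and 6% CO₂ in air.

Tally pairs with two, one or no blastocysts. Adopt a medium that reliably gives two, and size the project from the lower confidence bound on that fraction, allowing for activation, splitting and imaging losses. This problem is known from only one laboratory and is unexplained, so the tally is your check.

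When you stain, a roughly twofold NANOG difference between sisters is expected and doesn't by itself mean poor culture.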